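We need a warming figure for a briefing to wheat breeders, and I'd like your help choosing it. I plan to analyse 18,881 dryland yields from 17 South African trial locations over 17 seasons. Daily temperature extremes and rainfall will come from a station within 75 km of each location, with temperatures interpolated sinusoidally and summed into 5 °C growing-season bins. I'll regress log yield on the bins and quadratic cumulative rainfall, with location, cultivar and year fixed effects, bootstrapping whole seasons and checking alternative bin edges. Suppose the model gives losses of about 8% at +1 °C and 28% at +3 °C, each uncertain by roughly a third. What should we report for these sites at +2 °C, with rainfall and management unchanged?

A temperature-bin model estimates how yield responds to time spent in each temperature range. You simulate warming by raising the daily minima and maxima, recalculating exposure and applying the fitted coefficients. Losses usually steepen with warming because time in the damaging upper bins grows disproportionately, as your two figures suggest.

Could stations up to 75 km away distort that response? Persistent differences between station and plot are largely absorbed by the location effects, and hot spells extend over much greater distances than that. The remaining random temperature error would tend to weaken the estimated response. Rainfall is patchier, so some unmeasured drought could be attributed to heat, pushing the other way. However, a local shower missed by the gauge has little connection with that station's seasonal heat exposure, and summing rain over a season averages out much of the mismatch. Changing the message would take a large, systematic error across many of your 17 sites, and distance alone gives little reason to expect one.

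A smooth curve through zero, 8% at +1 °C and 28% at +3 °C gives roughly 17 to 18% at +2 °C. Run the +2 °C shift through your model and season bootstrap for the exact estimate and interval. For the breeders, report that 2 °C of warming would reduce dryland yields at these sites by about 17%, with a rough range of 12 to 23%, assuming unchanged rainfall, management and cultivars.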